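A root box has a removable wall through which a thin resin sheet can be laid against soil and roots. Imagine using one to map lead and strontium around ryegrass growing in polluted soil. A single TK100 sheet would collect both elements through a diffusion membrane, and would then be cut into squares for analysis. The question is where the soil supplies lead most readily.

A map shows natural supply only if the sheet does not itself release the metal. With conventional samplers left for a day on heavily contaminated soil, TK100 yields roughly three to ten times the lead obtained with Chelex. The resin exchanges protons for cations and probably dislodges lead by lowering the pH, although analytical or run offsets may contribute. Whether a root box sheet behaves likewise has to be checked, and since weak buffering may enlarge the gap, one divisor cannot be trusted to repair a map.

Make Chelex the starting material for lead. Before interpreting a TK100 lead map, or blaming its resin for a mismatch, test both sheet assemblies in a stirred, pH-buffered lead solution of known strength and correct their calibration. Then lay them on comparable soil and record pH at each surface. Higher lead together with acidification under TK100 favours Chelex, whereas matching readings allow either.

Plan on separate sheets, with Chelex for lead supply and TK100 for strontium and any combined isotope analysis.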